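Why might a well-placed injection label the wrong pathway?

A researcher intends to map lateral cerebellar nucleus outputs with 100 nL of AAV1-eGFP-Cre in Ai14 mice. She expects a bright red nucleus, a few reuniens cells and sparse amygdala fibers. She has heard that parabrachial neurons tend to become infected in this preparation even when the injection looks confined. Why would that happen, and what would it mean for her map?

Very little Cre activates the reporter, so infection too slight to show as spread can still label neurons. How the virus arrives is less certain. It may flow along the superior cerebellar peduncle into the surrounding parabrachial nucleus, which projects to both reuniens and the amygdala. However, the amygdala fibers could represent a real two-step cerebellar pathway, and the reuniens cells a sparse projection or second synaptic jump.

She should inspect the whole ipsilateral parabrachial nucleus and its outputs, accept the red nucleus, and leave both forebrain findings unresolved until retrograde tracing confirms each link.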